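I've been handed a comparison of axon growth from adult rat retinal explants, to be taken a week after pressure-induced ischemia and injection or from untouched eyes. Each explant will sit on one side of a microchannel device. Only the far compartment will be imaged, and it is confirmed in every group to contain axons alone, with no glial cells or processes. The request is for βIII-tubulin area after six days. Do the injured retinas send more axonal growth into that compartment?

The history of these eyes makes me think of glia. In open cultures, adult rat explants taken after ischemia and injection put out extra glia, and some of those express βIII-tubulin. Area measured around such an explant mixes them with axons, and I would normally co-stain for GFAP and count the fibers that lack it.

But that error requires glia in the measured field. Mine is confirmed to hold only axons, in both groups. Whatever grows next to the explant can't add pixels on the far side, so tubulin area is a suitable measure. Here is how I'll do it.

1. I'll cut explants of matching size from comparable retinal regions and place them at the same distance from the channels, so each has a similar chance of sending axons through.
2. I'll spread both groups across device batches and give them the same coating and medium.
3. On day six, I'll fix and stain everything together for βIII-tubulin, changing solutions gently to avoid lifting axons. A device without primary antibody will show the background.
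4. I'll have someone code the devices, then image the same region of each far compartment at one exposure that avoids saturation.
5. I'll apply the same background correction and threshold to every image, and look over the masks for debris and missed fibers.
6. I'll record labeled area per device, keeping intact devices with no growth as zeros.
7. I'll average devices from each animal, since pieces of one retina aren't independent, and then decode the groups and estimate their difference with a confidence interval.

If I want to credit ischemia specifically, I'll need injected shams, as in any such comparison. For the question I've been given, I'll go ahead with tubulin area and report it as axonal growth in the far compartment.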